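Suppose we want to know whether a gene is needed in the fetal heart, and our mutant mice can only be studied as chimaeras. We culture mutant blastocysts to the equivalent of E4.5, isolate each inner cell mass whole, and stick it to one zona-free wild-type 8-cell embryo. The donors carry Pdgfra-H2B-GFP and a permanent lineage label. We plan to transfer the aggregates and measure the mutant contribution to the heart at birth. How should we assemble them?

By this age, the inner cell mass has two faces, epiblast and primitive endoderm. Find the GFP-positive endoderm under fluorescence and press that face against the host blastomeres, with the epiblast pointing away. The donor cannot make trophectoderm, so the host has to wrap around it. Endoderm left facing outward stays on the surface where trophectoderm belongs. Those embryos can cavitate and even implant, but they fail to reach term. If you pair at random, you may blame your heart gene for losses that you caused in the dish.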